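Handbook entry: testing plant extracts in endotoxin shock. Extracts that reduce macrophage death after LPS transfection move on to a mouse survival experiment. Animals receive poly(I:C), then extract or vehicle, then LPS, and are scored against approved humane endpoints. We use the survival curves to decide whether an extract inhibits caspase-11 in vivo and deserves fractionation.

1. Prime with 10 mg/kg poly(I:C) and give ultrapure O111:B4 LPS in PBS seven hours later, both intraperitoneally. Avoid Opti-MEM, whose insulin promotes TLR4-dependent hypoglycemic shock.

2. Pilot around 25 mg/kg LPS in wild-type, *Tlr4*−/− and *Casp11*−/− mice. **Use the lowest dose that reliably brings *Tlr4*−/− mice to endpoint.** Moderate doses can require TLR4 despite priming, so an extract that merely blocks TLR4 would pass. The starting figure comes from one colony, so check each lot in ours.

3. Confirm that *Casp11*−/− mice keep an advantage, expecting only about a quarter to survive. Lowering the dose to save more risks restoring the TLR4 requirement. If no dose satisfies both conditions, use another assay.

4. Size groups for a log-rank test from pilot survival times, because rescue will be partial.

5. Record temperature and survival beyond 48 hours, because *Tlr4*−/− mice succumb late.

6. Compare extract with vehicle in both wild-type and *Tlr4*−/− mice. Advance extracts that protect without TLR4 to enzyme assays, since gasdermin D blockade could also explain protection.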